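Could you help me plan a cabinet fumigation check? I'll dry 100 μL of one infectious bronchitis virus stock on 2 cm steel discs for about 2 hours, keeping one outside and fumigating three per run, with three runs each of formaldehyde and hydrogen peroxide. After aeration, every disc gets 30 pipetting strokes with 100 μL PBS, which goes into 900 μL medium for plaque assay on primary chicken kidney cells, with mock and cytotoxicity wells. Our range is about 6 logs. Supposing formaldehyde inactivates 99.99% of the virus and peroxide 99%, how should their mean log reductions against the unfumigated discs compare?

Let's start with what survives. Inactivating 99.99% leaves one part in 10,000, while 99% leaves one in 100. If we recover a million plaque-forming units from an unfumigated disc, we expect about 100 after formaldehyde and 10,000 after peroxide.

Could uneven drying and wash-off losses distort that? Each run has its own control, dried and eluted the same way, so shared losses cancel when we take the ratio. Individual discs might still differ by roughly twofold or threefold, or 0.3 to 0.5 log. To erase the gap, we would need a hundredfold bias between treatments, which is implausible with one stock and one recovery method.

We might also wonder whether residual fumigant could harm the kidney cells and hide plaques. Aerated steel retains little, we dilute the eluate tenfold, and the cytotoxicity wells would reveal damage. With a 6-log range, we could even lose the first dilution and still measure a 4-log reduction.

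So, calculating reductions against each run's own control and averaging the three runs, we should see about 4 logs for formaldehyde and 2 logs for peroxide. Formaldehyde comes out about 2 logs ahead, leaving a hundredfold less infectious virus, and both results sit within the assay's range.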